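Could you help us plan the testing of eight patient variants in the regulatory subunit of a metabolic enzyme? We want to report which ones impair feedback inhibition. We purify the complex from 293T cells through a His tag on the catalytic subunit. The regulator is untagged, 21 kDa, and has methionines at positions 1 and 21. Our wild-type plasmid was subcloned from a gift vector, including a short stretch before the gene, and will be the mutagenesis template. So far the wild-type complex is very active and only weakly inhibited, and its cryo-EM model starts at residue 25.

Fix the wild-type reference before making any variants. The stretch inherited from the gift vector may shift initiation to Met21. The resulting protein could assemble and give a good structure while responding poorly to feedback. Every variant would inherit the problem, and damaging ones could look just like wild type. The evidence for such shifts is limited and many leaders do no harm, so test your own material as follows.

1. Work out the expected difference. Starting at Met21 removes 20 residues, and at 0.11 kDa each that is about 2.2 kDa.

2. Rebuild the template without the inherited stretch, which is the step that matters most. Use a different restriction site, or a forward primer holding only a clamp, the cloning site, a Kozak element and the beginning of the gene. Do not tag the N-terminus or change residue 2 to improve the Kozak match, since either could disturb inhibition.

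3. Make a control that starts at Met21 on purpose. Sequence it and the new template from the promoter through the downstream junction.

4. Purify both complexes and load them beside your current preparation on a gel that separates 1–2 kDa differences. The intact regulator should be a single band above the control. Two bands, or one aligned with the control, point to truncation, even if the lower band is much stronger. Use mass spectrometry or N-terminal sequencing if you are unsure.

5. Measure specific activity and full inhibitor curves for the catalytic subunit alone, the rebuilt complex and the Met21 complex. If the rebuilt complex resembles both controls, examine the construct further before scoring variants or collecting more images.

6. Once the reference passes, make all eight variants in the clean template, and include the Met21 control in their gels and assays.

If a variant later shows no N-terminal density, check its length before interpreting the map. A substitution that weakens ligand binding can leave a fully intact terminus unresolved.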